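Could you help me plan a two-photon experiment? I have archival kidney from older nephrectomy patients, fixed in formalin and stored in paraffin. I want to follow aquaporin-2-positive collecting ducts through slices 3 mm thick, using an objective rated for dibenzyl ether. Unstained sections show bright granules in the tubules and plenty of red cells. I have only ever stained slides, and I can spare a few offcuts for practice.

The key decision is to quench that pigment with copper before any antibody goes in. Slide protocols usually quench last, but doing so in tissue for clearing also suppresses the specific fluorescence. Neither washing nor two-photon excitation can be relied on to recover it. An early quench lasts for the whole procedure.

Shake gently at room temperature unless noted, and handle solvents in a fume hood.

1. Dewax and rehydrate the slices. Take them through graded tetrahydrofuran (THF), leave them overnight in 2:1 dichloromethane:THF, and rehydrate. Alcohol processing may leave them opaque.
2. Bleach for 20 hours at 4°C in the dark, using 28% hydrogen peroxide with 4% THF. Follow with two one-hour PBS washes.
3. Quench now, for three hours in the dark, in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5.
4. Give two more one-hour PBS washes, then leave in fresh PBS overnight.
5. If pilot staining is weak, retrieve with 10–30% formic acid for three hours and wash. Avoid hot citrate or Tris-EDTA, which can destroy the slices.
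6. Permeabilize, block and label at 37°C, allowing up to four weeks. Feed in antibody gradually so that it does not pile up at the surface. Four 1:800 additions, half a week apart, reach 1:200 over a two-week incubation.
7. Wash, dehydrate in THF, delipidate in dichloromethane, and clear in dibenzyl ether.

Use your offcuts first, because support for this order is qualitative and reports from other groups are mixed. Process matched pieces with and without step 3, including no-primary controls for both. Keeping acquisition settings identical, measure background and background-subtracted duct signal near the surface and halfway through. Commit the main slices if the granules and red cells darken while the ducts keep their brightness.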